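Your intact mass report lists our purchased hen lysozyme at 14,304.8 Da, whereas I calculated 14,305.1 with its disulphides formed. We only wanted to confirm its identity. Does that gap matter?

No, the gap doesn't matter. A difference of 0.3 Da is about 21 ppm, which is normal for a routine intact average mass measurement, where agreement within about 1 Da is a good match at this size. The result confirms the expected mass of mature hen lysozyme with its four disulphides formed (fully reduced protein would be about 8 Da heavier), so you can go ahead and use it.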